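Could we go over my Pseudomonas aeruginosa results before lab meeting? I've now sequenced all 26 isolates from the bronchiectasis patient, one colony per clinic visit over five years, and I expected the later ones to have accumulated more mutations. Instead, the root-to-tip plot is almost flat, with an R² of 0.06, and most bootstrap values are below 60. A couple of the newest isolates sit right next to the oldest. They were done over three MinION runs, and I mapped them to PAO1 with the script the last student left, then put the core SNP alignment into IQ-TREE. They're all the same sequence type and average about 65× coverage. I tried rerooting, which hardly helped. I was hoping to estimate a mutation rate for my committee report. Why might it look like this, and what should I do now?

My first suspect is calling error swamping the few real SNPs expected per year. An old script may use the wrong model or fill uncalled sites with PAO1 bases, creating conflicts that lower bootstraps.

Colour the tree by run and inspect reads at twenty variable sites. Run clustering, strand bias or reads contradicting the alignment indicate artefacts. If so, rebasecall with one SUP model where chemistry allows and run Clair3 against your earliest isolate's polished assembly. Its --haploid_precise option may drop real SNPs as heterozygous, so add candidate sites from BCFtools and recount bases at every site in every isolate. Mask uncertain sites, ambiguously mapped repeats and recombination.

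If the calls hold, you're probably sampling coexisting lineages, which is common in bronchiectasis. Check mutS and mutL too, since hypermutators distort clocks.

Only report a rate if it passes date randomisation. Otherwise, report diversity, and sequence about ten colonies per sputum next.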